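To learn whether a mutation makes an immune sensor overactive, researchers compare its output, IL-18, in the intestines of mutant and normal mice. The two can match, probably because resident microbes stimulate production in both. Raising the animals germ-free lowers the normal level and can expose the difference. More generally, a stimulus common to all groups can conceal the one being tested.

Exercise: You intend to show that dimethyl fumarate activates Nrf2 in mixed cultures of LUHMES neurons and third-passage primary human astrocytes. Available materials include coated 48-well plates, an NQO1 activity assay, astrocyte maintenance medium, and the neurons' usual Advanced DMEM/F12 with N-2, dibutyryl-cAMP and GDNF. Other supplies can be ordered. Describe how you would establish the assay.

Solution: Treated and control cells will share an environment still to be chosen, and if it evokes the response, little will remain for treatment to evoke. The medium stands where the microbes stood, and the drug where the mutation stood. The risk is a high control and a false negative.

The neurons' usual medium carries that risk. It can raise basal Nrf2 activity in human astrocytes without neurons, cAMP or GDNF, and co-cultures in it should be expected to show about 1-fold induction. Microbes can be excluded, but this ingredient is unknown, so change the base before withholding supplements or increasing replication.

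Plate astrocytes alone at co-culture density in maintenance medium, the usual neuronal medium and Neurobasal/B-27. Apply vehicle or 40 µM dimethyl fumarate for 30 hours. For each medium, calculate its vehicle reading over maintenance vehicle, and its treated reading over its own vehicle. Select a neuronal medium with the first ratio near 1 and the second preserved, then confirm differentiation and induction in mixed cultures.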